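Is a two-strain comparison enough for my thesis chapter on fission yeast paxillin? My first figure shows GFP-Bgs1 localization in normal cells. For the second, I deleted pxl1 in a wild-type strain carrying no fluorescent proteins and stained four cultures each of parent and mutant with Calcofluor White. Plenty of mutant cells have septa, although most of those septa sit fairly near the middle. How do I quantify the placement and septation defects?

The standard approach is to compare mutant with parent, and its weakness is that a tag present in both can alter the mutant's phenotype. In particular, GFP-Bgs1 partially rescues pxl1Δ, making Pxl1 seem less important than it is. Your GFP-Bgs1 cells appear only in the localization figure, though. The strains you are scoring contain no fusions, so your two strains are enough.

1. Code the image files so that you score them blind, and apply the same inclusion rules throughout. Use whole cells with both tips in focus.
2. Classify every cell as having no septum, one septum or several. Calculate the proportions for each culture, keeping the last two classes separate.
3. In cells with one septum, measure the total length L and the distance d from the septum to the closer end.
4. Calculate percent offset as 100 × (L/2 − d)/L. For example, a septum 5 µm from the end of a 14 µm cell is about 14% off center.
5. Plot the offsets for each genotype and find the fraction above 10% in each culture. A mean alone can hide a badly displaced minority.
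6. Subtract the parent's frequency from the mutant's for each outcome. Give confidence intervals using the cultures as your replicates.

It is normal for most mutant septa to lie near the middle. Expect roughly a third to pass the threshold, against almost none in wild type, and expect about half of the mutant cells to be septated.

You can report your differences as the effect of the deletion, with no allowance for tag rescue. Describe the position result as septum misplacement, since still pictures show where a septum ended up and cannot show the ring moving.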